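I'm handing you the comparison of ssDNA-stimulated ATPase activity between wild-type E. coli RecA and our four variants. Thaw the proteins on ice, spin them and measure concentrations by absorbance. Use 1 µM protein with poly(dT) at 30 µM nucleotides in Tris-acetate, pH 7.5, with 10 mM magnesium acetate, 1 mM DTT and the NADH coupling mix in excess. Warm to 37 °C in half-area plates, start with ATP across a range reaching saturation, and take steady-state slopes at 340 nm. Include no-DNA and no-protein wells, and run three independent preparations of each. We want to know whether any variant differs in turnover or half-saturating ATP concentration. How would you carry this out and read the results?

Converting an ATPase slope into turnover assumes that essentially all the enzyme is in its working form, which for RecA means a filament on DNA. At three nucleotides per monomer, 30 µM poly(dT) supplies about 10 µM sites, a tenfold excess over protein. Secondary structure would impede assembly on mixed-sequence DNA in 10 mM magnesium, but poly(dT) has essentially none, so SSB is unnecessary.

The coupled readout must also keep pace with hydrolysis. At a rough turnover of 20 to 30 per minute, wild type would consume 20 to 30 µM NADH per minute, or around 0.1 absorbance unit per minute over a half-centimetre path. That is easily measured and manageable with the coupling mix in excess. ATP regeneration also removes ADP, which would otherwise destabilize the filaments. Magnesium remains in surplus at the few millimolar ATP normally sufficient for saturation, and steady-state slopes exclude any nucleation lag.

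The no-protein wells account for background NADH loss, while the no-DNA wells reveal DNA-independent hydrolysis. Subtracting the matching no-DNA slope, then dividing by the path length, the NADH extinction coefficient of 6.22 per millimolar per centimetre and the protein concentration, gives DNA-stimulated turnover. Because RecA is cooperative, the ATP dependence may be sigmoidal, and a Hill fit yields the plateau and half-saturating concentration. Both describe the filament as a whole, which suits the question being asked.

None of these concerns is likely to undermine the comparison, and it can go ahead as planned with good confidence. Fit each preparation separately and compare both parameters with wild type. A reproducibly lower plateau would suggest less turnover per total monomer, and a higher midpoint would suggest that more ATP is needed to sustain active filaments, without establishing whether binding, assembly or chemistry is responsible.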